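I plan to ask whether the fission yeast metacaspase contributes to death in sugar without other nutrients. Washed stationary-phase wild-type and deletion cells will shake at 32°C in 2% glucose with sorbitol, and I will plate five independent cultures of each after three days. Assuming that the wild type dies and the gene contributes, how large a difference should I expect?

You are judging a pathway by its final outcome under one heavy stimulus. Final outcomes often need only part of the available activity, so they can survive a considerable loss. Worms that release very little neurotransmitter, for example, can still produce normal muscle calcium peaks, probably because their muscles compensate. Your death count could be as uninformative as that peak. You might see no difference and wrongly acquit the metacaspase.

I can only suspect this for fission yeast. In one budding yeast background, however, killing is already maximal near 10 mM glucose. Deleting the metacaspase gives almost three logs of protection there and none that is detectable at your 110 mM, for reasons still unproven.

Because equal killing doesn't guarantee equal room for rescue, first expose your wild type to 0, 2, 4, 6, 8, 10, 20 and 110 mM. Find where killing first levels off, making sure that you haven't simply run out of colonies. Then measure the deletion's protection at that dose and at 110 mM, and compare the two.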